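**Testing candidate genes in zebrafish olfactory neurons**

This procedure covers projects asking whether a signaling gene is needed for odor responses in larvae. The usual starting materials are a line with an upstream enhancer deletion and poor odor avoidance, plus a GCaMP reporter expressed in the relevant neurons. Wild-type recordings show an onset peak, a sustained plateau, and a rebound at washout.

Record a verified null beside the enhancer mutant, and measure each part of the response separately. Poor avoidance does not show that these neurons have lost all gene function.

1. Sequence both alleles and breed the same reporter into each, so that the comparison rests on known lesions.
2. Genotype faint larvae before discarding any. A null can weaken a reporter's promoter, as loss of tax-2 does to gcy-8 in worms. This may not happen in your fish, so measure resting fluorescence.
3. Extend exposures where needed and image wild-type siblings identically, because settings affect noise. Include water-only switches to reveal flow artifacts.
4. Compute (F − F0)/F0 in windows chosen from wild type. Use a pre-odor F0 for the peak and plateau, and a pre-washout F0 for the rebound. A single score can conceal one lost component.
5. Judge requirement from the null, provided that a normal-sized change would be visible. A plateau retained only in the enhancer mutant does not establish independence.
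6. Follow disagreements with cell-specific rescue, since residual expression, other cells, background, or reporter level could explain them.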